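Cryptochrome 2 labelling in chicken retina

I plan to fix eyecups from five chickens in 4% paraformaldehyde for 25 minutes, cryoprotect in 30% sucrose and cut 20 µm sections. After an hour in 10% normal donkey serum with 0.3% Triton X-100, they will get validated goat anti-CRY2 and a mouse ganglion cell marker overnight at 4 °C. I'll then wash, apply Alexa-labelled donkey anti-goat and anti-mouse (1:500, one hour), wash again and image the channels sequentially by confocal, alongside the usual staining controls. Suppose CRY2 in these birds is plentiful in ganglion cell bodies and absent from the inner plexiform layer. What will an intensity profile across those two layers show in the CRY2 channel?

The profile will follow wherever the anti-goat secondary ends up, so I need to ask whether it could land anywhere other than on goat antibody bound to CRY2.

My first thought is that it might bind the retina directly. The inner plexiform layer is dense neuropil, and chicken tissue contains some immunoglobulin of its own. To change the picture, though, that binding would have to approach the signal from a plentiful antigen detected with a validated primary. Chicken IgY is only distantly related to goat IgG, and the avian retina has no intrinsic blood vessels to fill it with serum proteins. Donkey serum is the right block for donkey secondaries, and 1:500 followed by washing is an ordinary working condition. I would expect a faint haze at most, which the no-primary control would reveal.

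Could the ganglion cell marker leak into the CRY2 channel? That would matter, since it labels the very cells I am interested in. But the primaries come from different species, neither secondary is raised in goat or mouse, and sequential imaging largely removes bleed-through between well-separated dyes. Any remaining cross-reaction should be small and would show in the single-primary controls.

I also wonder about autofluorescence, but 25 minutes in paraformaldehyde generates little, and the conspicuous sources in chicken, such as cone oil droplets, lie in the outer retina, well away from my line.

So I expect the profile to reflect the real distribution. CRY2 intensity will be high over the ganglion cell bodies, coinciding with marker-positive cells, with dips between cells and over nuclei if the protein is mainly cytoplasmic. It will then fall steeply at the border of the inner plexiform layer and stay low and fairly flat across it, close to the no-primary background.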